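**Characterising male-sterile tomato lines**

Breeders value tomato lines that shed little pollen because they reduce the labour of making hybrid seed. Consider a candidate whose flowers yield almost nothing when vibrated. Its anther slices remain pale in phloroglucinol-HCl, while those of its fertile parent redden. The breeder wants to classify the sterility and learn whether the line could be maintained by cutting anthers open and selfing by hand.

Examine the opening and contents of the anthers before assigning a class. Section buds and fresh flowers from before to just after the parent begins shedding, using at least three plants of each line. Stain with toluidine blue and record when the septum and stomium open and whether pollen disappears. Apply Alexander stain to undehisced anthers, opening them in the stain if they are too thick to view whole. Grains containing cytoplasm appear purple, and aborted grains appear green and shrunken.

Closed or late-opening anthers with pollen inside indicate a dehiscence defect, which hand selfing may overcome. Normally opening anthers with collapsed grains indicate abortion, and cutting them open will recover little of use.

The pale slices cannot make this distinction. Phloroglucinol colour depends largely on coniferaldehyde residues and can nearly disappear from a wall that is still lignified and functional. Restoring colour and fertility with the wild-type gene would not settle matters either, since one gene can have independent effects.

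Three further comparisons complete the description. First, germinate any surviving pollen in vitro and stain it with DAPI, remembering that mature tomato pollen normally has two nuclei. Second, examine the thickened endothecium in cleared tissue by confocal microscopy, with excitation at 405 nm, collection at 420–530 nm and the same settings for both lines. Persistent autofluorescence suggests changed composition, subject to chemical confirmation, whereas weak fluorescence together with weak staining supports less deposition. Third, apply parental pollen to the candidate's stigmas to confirm female fertility, and cross heterozygotes to the parent in both directions. Gametophytic defects reduce heterozygous offspring below half.

The evidence for pale but normally opening anthers is narrow and comes from Arabidopsis, so each tomato line needs direct inspection. Until then, record possible altered lignin content or composition, with low shedding of undetermined cause.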